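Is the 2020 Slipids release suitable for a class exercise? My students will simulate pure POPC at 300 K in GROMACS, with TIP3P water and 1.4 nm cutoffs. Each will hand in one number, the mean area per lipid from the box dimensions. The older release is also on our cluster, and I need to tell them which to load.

Yes, it is suitable. The choice would matter if they were studying the esters or the sn-1 chain. In this system the update worsens sn-1 order and brings both esters to one depth, so such work calls for the original POPC parameters.

Your students are reporting only the area per lipid, and the two versions agree on that at 1.4 nm cutoffs. Have them discard equilibration, average the lateral box area and divide by the number of lipids in one leaflet. Tell them to load the 2020 release.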